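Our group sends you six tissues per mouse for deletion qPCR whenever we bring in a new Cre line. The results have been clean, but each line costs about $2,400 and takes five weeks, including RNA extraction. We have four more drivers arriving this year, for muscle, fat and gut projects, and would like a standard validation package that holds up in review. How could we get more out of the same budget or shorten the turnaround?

I would move the routine screen to genomic DNA and keep RNA for the target tissue. That removes most of the RNA extractions and measures recombination directly, even where your gene is barely expressed. For each driver, I would use this package:

1. Cross to a reporter such as Ai14, matching your experimental age and any tamoxifen schedule. Survey two or three mice and a Cre-negative control under a fluorescence stereomicroscope, then section. Let this guide your PCR list, since even a long list can miss small structures. Reporters often recombine more readily than your allele, so confirm unexpected sites by microdissection and PCR.

2. Tailor the survey to the driver. Include heart and several muscle types for muscle lines, multiple depots and marrow for fat, and each intestinal segment, stomach, pancreas and kidney for gut. Always section the brain, including the choroid plexus. Ucp1-CreERT2, though highly selective for brown fat, can recombine in a few cells there, so name that site if you use it.

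3. Collect from three Cre-positive floxed mice and three floxed littermates, covering both sexes if you study both. For inducible drivers, add two or three uninduced Cre-positive mice to measure leak.

4. Screen 12 to 15 tissues, including any reporter-positive sites, by endpoint PCR for the recombined allele, and quantify only the target and any positives by qPCR or digital PCR. Check tail DNA from offspring for germline deletion too.

5. Confirm loss of RNA, and ideally protein, in the target. Use isolated adipocytes or gut epithelium where possible, because other cell types dilute the deletion, as they also do in muscle.

The DNA bench work should take roughly one to two weeks once the assays are validated, although we would need to confirm price and scheduling. Sending extracted DNA, booking ahead and batching lines that share a floxed allele should all help.

The reporter cross is the slow part, at about three months, and adds cage costs, so start it when each driver arrives, alongside your floxed breeding. If money is tight, reserve it for poorly characterized drivers. For the others, cite published maps of the exact line, limit your claim to the tissues tested and name known exceptions. Freeze spare tissues from every mouse so that a reviewer's request doesn't require a new cohort.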